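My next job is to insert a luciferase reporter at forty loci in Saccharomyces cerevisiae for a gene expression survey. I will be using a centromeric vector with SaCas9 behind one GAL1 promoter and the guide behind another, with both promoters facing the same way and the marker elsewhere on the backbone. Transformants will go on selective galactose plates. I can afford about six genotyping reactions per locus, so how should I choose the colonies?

My instinct is to grab the biggest, but those two promoters worry me. In the SpCas9 version of this layout they recombine and delete the nuclease cassette, leaving a selectable plasmid. Only about one large colony in twenty is edited, against up to nine in ten small ones with a good guide. The large ones might be escaping an arrest triggered by DNA breaks, or might just be saving the expense of nuclease production, and I have no grounds to prefer either account.

I expect SaCas9 to behave similarly, but forty loci is too much work to stake on an expectation. From one uncrowded plate, I will genotype 8 to 12 colonies of each size and test several of each by PCR for the SaCas9 cassette. If the large ones lack both cassette and reporter while small ones are edited, the rule holds for my vector.

Some guides may fail however I pick. I will run that pilot first, spend my six reactions on small colonies by default, and sequence the positives.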